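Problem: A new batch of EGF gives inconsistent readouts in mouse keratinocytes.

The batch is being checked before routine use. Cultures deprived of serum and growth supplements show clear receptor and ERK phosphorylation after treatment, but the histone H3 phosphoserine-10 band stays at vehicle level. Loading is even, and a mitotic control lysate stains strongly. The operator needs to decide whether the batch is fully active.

**Possible cause:** The added phosphate may sit beside dimethylated lysine 9, which blocks many H3S10ph antibodies. This can hide the entire EGF response in starved human fibroblasts. A bright mitotic control does not exclude it.

**Remedy:**

1. Obtain an antibody to the combined H3K9me2S10ph epitope.
2. Dot-blot 0.5 and 1 µg each of unmodified, K9me2, S10ph and K9me2S10ph peptides. Reject the antibody if it binds any of the first three.
3. Rerun the lysates with this probe, the original antibody and total H3 on separate BSA-blocked membranes, each in its linear range.
4. Correct for loading and express each mark relative to its own corrected vehicle average.

**If both remain flat:** Repeat with a trusted EGF batch alongside, starting at 750 pM and sampling before, at and after 30 minutes. Match cell cycle profiles, because mitosis elevates the dual mark.

**Caution:** Experience varies between laboratories, and keratinocytes may favor either form. Inspect both before rejecting the batch, and use mass spectrometry if the answer stays unclear.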